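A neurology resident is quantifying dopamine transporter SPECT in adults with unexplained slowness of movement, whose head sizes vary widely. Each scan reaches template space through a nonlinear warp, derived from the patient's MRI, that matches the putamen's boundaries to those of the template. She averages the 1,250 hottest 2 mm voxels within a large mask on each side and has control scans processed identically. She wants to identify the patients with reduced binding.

**When does a fixed count inflate binding in small heads?**

It does so after affine registration. Striatal volume scales roughly as intracranial volume^0.4, so small heads acquire oversized striata and only the core gets sampled. The count then needs multiplying by the native-to-template determinant raised to 0.6.

**Does that happen here?**

No. Her nonlinear warp brings every putamen to the same size, so the count covers the same fraction in everyone.

**How should she proceed?**

She should keep 1,250 voxels, calculate (mean / reference uptake) − 1, and compare the lower side with her controls.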